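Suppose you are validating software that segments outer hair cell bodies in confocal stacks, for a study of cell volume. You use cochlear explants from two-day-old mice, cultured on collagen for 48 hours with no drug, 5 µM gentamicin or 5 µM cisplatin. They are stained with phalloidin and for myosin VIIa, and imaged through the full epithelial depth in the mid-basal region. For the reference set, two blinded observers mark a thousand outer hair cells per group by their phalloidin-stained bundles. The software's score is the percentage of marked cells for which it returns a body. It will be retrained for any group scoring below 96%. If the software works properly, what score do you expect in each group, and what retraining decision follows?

The observers mark bundles, while the software finds bodies. The score measures software performance only if nearly every marked bundle still has a body beneath it, and the threshold allows just forty exceptions per thousand.

In untreated explants, that pairing should hold. Full-depth imaging removes truncation as a concern, and myosin VIIa should label these cells well at this age. Sampling error near the threshold is roughly 0.6 percentage points, somewhat more with clustering by explant, so it cannot explain a large shortfall.

Drug-induced loss does not itself lower the score, because cells that vanish completely are never marked. What matters is the order of disappearance. A dying cell's body can fragment and be engulfed within hours, while its crosslinked bundle and cuticular plate may linger at the surface. If half the cells die over the final day and each remnant lasts four hours, about eight remnants accompany every fifty survivors. Perfect software would then score around 86%. Even one-hour persistence would bring it to the threshold.

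Gentamicin enters rapidly through transduction channels and tends to damage the apical structures along with the cell. I expect much of that loss to come early enough for remnants to clear, leaving mostly intact survivors to be marked. Cisplatin injury builds more slowly through DNA and mitochondrial damage, so deaths are more likely to be under way at 48 hours, with recognisable bundles overlying missing bodies. Shrunken but intact cells would be different, since working software ought to find them. Retraining on empty positions, though, would teach it to invent volumes.

I expect about 99% for controls, the upper nineties for gentamicin, and below 96% for cisplatin, possibly far below. The rule would then flag cisplatin, but I would not retrain on that score. I would first have the blinded observers check the myosin channel beneath the marks and rescore all groups against cells with bodies, expecting all three to pass. I am confident about the controls, but only moderately sure of the split between the drugs.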